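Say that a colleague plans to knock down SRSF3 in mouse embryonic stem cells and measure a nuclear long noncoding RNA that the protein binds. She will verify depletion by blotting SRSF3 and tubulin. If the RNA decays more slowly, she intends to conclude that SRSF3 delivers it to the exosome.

**1. What else could slow its decay?**

SRSF3 knockdown can also lower the exosome adaptor NEXT, as it does in a human cancer line. Even a bound RNA could then survive longer through a shortage of decay machinery. Whether mouse stem cells respond this way is unsettled, so she should check.

**2. What should she add?**

Most importantly, she should blot the NEXT proteins RBM7, ZCCHC8 and MTR4, with equal loading and diluted control lysate. Their mRNAs are no substitute, as protein can fall without them changing. She should also measure a known mouse NEXT substrate by nuclear RT-qPCR, normalized to Gapdh and control siRNA, with knockdown of the exosome subunit RRP40 as a positive control.

**3. What may she conclude?**

If the positive control raises that substrate, and SRSF3 knockdown alters neither the substrate nor the three proteins, she can interpret her experiment normally. Otherwise she should present both direct delivery and machinery loss as possible, and claim delivery only once a test that keeps NEXT intact supports it.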